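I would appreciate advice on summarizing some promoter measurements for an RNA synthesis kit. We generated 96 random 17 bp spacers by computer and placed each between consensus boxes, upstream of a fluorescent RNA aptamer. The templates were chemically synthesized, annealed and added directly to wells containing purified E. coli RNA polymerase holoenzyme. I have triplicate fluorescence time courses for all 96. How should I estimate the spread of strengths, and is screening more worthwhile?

You can treat these as an ordinary random sample. Strong promoter libraries become misleading when variants must support colony growth before being measured, because the most active may disappear. Your templates went straight from chemical synthesis into the reaction, and every design has readings. There was no survival step, so cloning controls would add nothing.

Subtract the no-template background and fit a slope to the early linear part of each trace. Check that template concentrations are equal and the detector is not saturated. Normalize to a common reference if you used several plates, then average the triplicates. Report the median, central quantiles and observed range, showing replicate error separately. Repeat the leading candidates in fresh reactions, since the top reading tends to include some favorable noise.

For n independent draws, the chance that one more beats them all is 1/(n + 1), or about 1% here. Another m designs have probability m/(n + m) of containing a new best, so a second set of 96 gives even odds. Order it if your current leaders fall short of what the kit needs.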